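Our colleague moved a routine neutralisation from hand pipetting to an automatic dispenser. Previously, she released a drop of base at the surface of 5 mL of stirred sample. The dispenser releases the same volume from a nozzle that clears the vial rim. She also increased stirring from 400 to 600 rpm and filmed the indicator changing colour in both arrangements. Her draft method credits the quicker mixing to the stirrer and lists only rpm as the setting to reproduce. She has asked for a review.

The draft cannot credit the stirrer yet, because the drop now falls farther too. At millilitre scale, a fall of a few centimetres may shorten mixing by a factor of five to eight, whereas even doubled speed gives around three to five. Those factors are unverified for this vial, and gentle stirring can remove the height advantage.

She should time the colour change at three fixed nozzle heights crossed with three speeds, with at least four repeats each. The method should then specify both rpm and nozzle distance above the liquid.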